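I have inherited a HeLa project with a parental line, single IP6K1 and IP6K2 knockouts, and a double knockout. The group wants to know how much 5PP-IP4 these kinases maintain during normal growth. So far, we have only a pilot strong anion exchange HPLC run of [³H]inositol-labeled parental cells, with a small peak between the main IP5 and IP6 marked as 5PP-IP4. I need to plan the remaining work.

I cannot trust that label for every count, because another species appears to elute there too. Nor should I dismiss the peak just because pyrophosphates turn over quickly. Most of it can depend on IP6Ks without any treatment.

My comparison has to use the double knockout, since either single knockout still makes IP7. I will verify that IP6K3, IP7 and IP8 are undetectable in it.

I will label both lines together for about five days in inositol-free medium with dialyzed serum, extract with cold 1 M perchloric acid, and keep the lipid fraction for counting.

Resolution deserves most of my care. I(2,3,4,5,6)P5, or its inseparable enantiomer I(1,2,4,5,6)P5, elutes before my peak and should rise in the knockout. Adding the two together would hide the fall I want to measure. I will make both standards with recombinant IP6K1, using labeled I(1,3,4,5,6)P5 and an ATP-regenerating system for 5PP-IP4, and labeled IP6 with ADP for I(2,3,4,5,6)P5. Then I will collect fractions small enough to integrate each peak alone.

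Next, I will divide each peak by its sample's lipid counts, and then by the parental value from that experiment, across at least three repeats. Calling the ratio at the 5PP-IP4 position R, I get an IP6K-dependent share of 1 − R. That will be an underestimate if the contaminant rises in the knockout.

I expect a steep drop that stops above baseline. What remains does not by itself mean editing failed. It might be another IP5, but I will record it as unidentified. DIPP digestion could test it for a pyrophosphate.

As a cross-check, I will give cells 10 mM sodium fluoride for an hour and run a polyacrylamide gel. Parental cells should accumulate 5-IP7, IP8 and probable 5PP-IP4, and the knockout only the slower 1-IP7 made by PPIP5K.

This pattern is known from a single line and separation method, so our drop could be smaller.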